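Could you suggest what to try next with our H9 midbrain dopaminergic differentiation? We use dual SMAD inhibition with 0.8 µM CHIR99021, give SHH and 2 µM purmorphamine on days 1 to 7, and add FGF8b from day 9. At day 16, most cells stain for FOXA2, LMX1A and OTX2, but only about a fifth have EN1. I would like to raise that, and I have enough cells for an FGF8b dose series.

Test longer purmorphamine first. FOXA2 spreads before Hedgehog stimulation has finished its job, so stopping on day 7 can leave EN1 low, and extra FGF8b alone may not rescue it.

Split three independent differentiations between your schedule and 2 µM purmorphamine through day 16, changing nothing else. Fix both arms on day 16 and count EN1/LMX1A double-positive cells among all nuclei. EN1 may rise markedly while your other three percentages stay flat. Evidence for this is limited, so adopt whichever schedule consistently wins in your hands while preserving FOXA2 and OTX2 co-expression.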